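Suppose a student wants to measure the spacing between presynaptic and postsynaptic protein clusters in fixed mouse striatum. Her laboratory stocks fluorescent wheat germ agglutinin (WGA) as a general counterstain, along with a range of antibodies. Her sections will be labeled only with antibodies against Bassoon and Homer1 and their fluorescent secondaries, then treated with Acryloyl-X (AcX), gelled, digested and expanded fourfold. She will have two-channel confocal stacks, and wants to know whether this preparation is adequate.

The preparation is adequate. Extra anchoring matters when WGA must be imaged in expanded mouse brain, because standard anchoring retains its signal poorly. Biotinylated WGA, with streptavidin acrylamide before gelation and a biotin dye afterward, then gives a brighter image, although results differ between laboratories and users should compare it with their usual stain and a control lacking WGA.

These sections, however, carry only antibodies, which give usable signal with ordinary AcX anchoring. Neither channel depends on a lectin surviving in the gel. The student should anchor, digest and expand as planned.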